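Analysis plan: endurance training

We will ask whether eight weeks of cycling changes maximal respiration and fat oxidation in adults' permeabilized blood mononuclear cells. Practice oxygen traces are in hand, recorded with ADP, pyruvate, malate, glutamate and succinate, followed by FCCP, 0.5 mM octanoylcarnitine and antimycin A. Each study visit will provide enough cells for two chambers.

We will not treat the rate with all fuels present as maximal, because octanoylcarnitine can lower uncoupled flux in these cells. Electron transfer capacity will be the antimycin-corrected FCCP peak in a chamber that receives the other substrates but no octanoylcarnitine.

A parallel, coupled chamber will receive ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Fatty acid oxidation will equal flux after cytochrome c minus low-malate flux.

As evidence for the inhibition is sparse, a pilot will compare octanoylcarnitine with vehicle at the uncoupled plateau.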